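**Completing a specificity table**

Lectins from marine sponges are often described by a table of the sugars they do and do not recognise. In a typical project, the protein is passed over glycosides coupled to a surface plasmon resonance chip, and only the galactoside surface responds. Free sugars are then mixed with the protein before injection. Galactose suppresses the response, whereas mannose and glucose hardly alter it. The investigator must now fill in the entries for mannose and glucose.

Neither entry can yet read "does not bind". Coupling through the anomeric carbon excludes a sugar from pockets that enclose that position, while competition reveals only what happens where the galactoside binds. A second site for free sugar escapes both tests, even if its affinity equals that of the first. The prevalence of such sites is unknown, so check by isothermal titration calorimetry.

1. Titrate each sugar, including galactose, into about 50 µM protein, using twenty 2 µL injections at 20–50 mM in matched buffer. Adjust to end severalfold above the dissociation constant, Kd.
2. Subtract sugar-into-buffer heats and fit Kd. If n[protein]/Kd is below about 1, fix the site number n at several plausible values and confirm that Kd holds steady.
3. Repeat flat titrations at a second temperature, since binding may yield little heat.
4. Divide each sugar's half-inhibitory concentration and Kd by the corresponding galactose values. A much larger inhibition ratio suggests separate sites, where binding should survive saturating galactose in both cell and syringe.

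Without these measurements, enter "free-sugar affinity undetermined".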